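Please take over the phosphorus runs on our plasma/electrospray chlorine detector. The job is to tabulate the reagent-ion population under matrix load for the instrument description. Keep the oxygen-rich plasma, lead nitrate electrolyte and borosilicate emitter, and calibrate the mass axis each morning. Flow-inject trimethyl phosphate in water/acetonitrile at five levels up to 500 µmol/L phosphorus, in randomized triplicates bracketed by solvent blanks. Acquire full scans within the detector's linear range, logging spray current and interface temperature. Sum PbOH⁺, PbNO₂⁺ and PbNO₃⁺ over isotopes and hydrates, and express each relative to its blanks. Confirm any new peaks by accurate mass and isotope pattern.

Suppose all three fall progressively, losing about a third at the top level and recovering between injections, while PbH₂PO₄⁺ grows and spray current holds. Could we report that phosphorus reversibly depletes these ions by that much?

A loss of one third requires enough phosphorus to compete with the reagent supply. Assuming a flow of roughly 50 µL/min, 500 µmol/L delivers about 400 pmol of phosphorus per second. A spray current of roughly 0.1 to 1 µA carries only 1 to 10 pmol of charge equivalents per second. Even if just a few percent of the phosphorus reaches the interaction region as phosphoric acid, it could consume a substantial share of the lead ions. The growth of PbH₂PO₄⁺ fits that chemistry.

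A general change in the plasma is less plausible. Trimethyl phosphate adds at most 1.5 mmol/L of carbon, whereas the acetonitrile probably supplies several moles per liter. The extra oxygen demand is negligible, and the solvent blanks carry essentially the same load. Lead phosphate could foul the emitter, but accumulating deposits should cause drift, incomplete recovery or a changing current. Steady current and recovery between randomized injections argue against this, and also against lasting depletion of the electrolyte.

Measurement artifacts are reasonably covered. Acquisition within the linear range excludes detector saturation, while summing isotopes and hydrates prevents a shift in hydration from masquerading as loss. Because all three ions fall, simple exchange among them cannot explain the result. Each is compared with its own blank, so fixed differences in transmission cancel. The phosphate signal need not rise by exactly the amount lost, since other products and different transmission efficiencies can upset that balance. Steady total current is also compatible with depletion, because reactions can move charge between species without removing it. Establishing the exact pathway, or the effect on chlorine sensitivity, lies beyond the proposed statement.

The runs should go ahead as planned. Given those observations, it would be reasonable to report that phosphorus, introduced as trimethyl phosphate, reversibly depletes the measured reagent ions by about a third at 500 µmol/L under these operating conditions. Confidence in that description is high, and the risk of an artifact appears low.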